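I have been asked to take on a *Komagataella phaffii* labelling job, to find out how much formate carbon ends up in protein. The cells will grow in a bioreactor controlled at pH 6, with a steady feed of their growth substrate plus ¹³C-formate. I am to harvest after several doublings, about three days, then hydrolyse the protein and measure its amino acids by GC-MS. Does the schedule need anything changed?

Three days would worry me with non-growing cells on formate alone. Their free metabolites lose label between 24 and 72 hours despite top-ups, with methionine masking the drop, so I would harvest after one day.

My cells, though, will be growing, well fed and under pH control, and I am measuring protein-bound amino acids. Assimilation continues, and newly labelled protein needs several doublings to outweigh the old. Stopping early would only weaken my signal. I will include an unlabelled control and keep the three-day harvest.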